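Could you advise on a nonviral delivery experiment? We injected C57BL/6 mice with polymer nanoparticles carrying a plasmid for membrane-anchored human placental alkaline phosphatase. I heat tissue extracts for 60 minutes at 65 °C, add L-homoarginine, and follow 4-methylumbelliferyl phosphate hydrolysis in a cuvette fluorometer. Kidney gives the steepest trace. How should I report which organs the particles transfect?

Hold off on listing kidney. Its native phosphatase activity can survive your heat step and inhibitor, producing a steep trace without any plasmid. The size of this background is poorly documented, so assay kidneys from several vehicle-only mice in the same session. Subtract their mean activity per milligram of protein from the treated mean, and put a confidence interval on the difference. Report renal transfection only if there is an excess backed by tissue staining or reporter mRNA. Until then, describe the signal as probably endogenous and renal transfection as undetermined.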